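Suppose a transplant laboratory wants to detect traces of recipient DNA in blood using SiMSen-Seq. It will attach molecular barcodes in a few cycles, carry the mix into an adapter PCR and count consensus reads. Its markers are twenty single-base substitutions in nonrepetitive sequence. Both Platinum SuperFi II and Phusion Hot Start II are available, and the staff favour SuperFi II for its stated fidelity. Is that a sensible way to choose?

The markers are single-base substitutions, with no repeat around them. That tells you which error could pass for recipient DNA: the polymerase would have to insert the wrong base at a marker position. Misincorporation is exactly what fidelity measures.

Now, if this laboratory were typing human tetranucleotide repeats, I would give you a different answer. There the troublesome error is strand slippage, and fidelity is a poor guide to it. With the barcoding mix carried straight into a SuperFi II adapter PCR, barcoding with SuperFi II in its buffer gives about twice as many reads one repeat short as Phusion Hot Start II in its buffer. On average, that gap is still there after consensus. You would start with Phusion and judge by measured stutter and repeat yield.

But our twenty markers have no repeat unit to lose, and both products do well on base substitutions after consensus. A stutter comparison would have no bearing on these calls. So the staff have reasoned correctly. They should use SuperFi II and set their detection limits from donor-only controls in the ordinary way.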